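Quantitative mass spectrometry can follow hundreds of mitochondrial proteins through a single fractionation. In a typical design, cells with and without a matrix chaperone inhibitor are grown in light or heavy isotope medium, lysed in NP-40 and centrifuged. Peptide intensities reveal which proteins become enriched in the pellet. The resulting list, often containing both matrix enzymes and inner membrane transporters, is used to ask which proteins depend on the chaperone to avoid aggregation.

Fractionate every lysate both with and without prior sonication, and interpret each protein from the pair. A spectrometer identifies what sedimented but cannot reveal why. Gentle lysis may leave transporters in easily disrupted material, so a ranking by pellet enrichment can place them beside resistant matrix aggregates.

Retain input and divide lysates of matched concentration. Sonicate one portion in its detergent on ice, taking eight 5-second pulses as a starting point. Centrifuge both at 20,000 × g for 15 minutes at 4°C, then analyze supernatants and washed pellets. For each protein, calculate pellet/(pellet + supernatant), scaling intensities to the proportion of each fraction analyzed. Normalizing all fractions to equal total signal would distort this ratio.

Known aggregates should remain insoluble, whereas SOD2 and unaffected VDAC should be extracted. Proteins whose treatment-induced excess persists are supported as aggregating. Those released form a separate, sonication-sensitive class, which may include weak assemblies. Few proteins have been characterized this way, so check each candidate instead of discounting all membrane proteins by a fixed factor.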